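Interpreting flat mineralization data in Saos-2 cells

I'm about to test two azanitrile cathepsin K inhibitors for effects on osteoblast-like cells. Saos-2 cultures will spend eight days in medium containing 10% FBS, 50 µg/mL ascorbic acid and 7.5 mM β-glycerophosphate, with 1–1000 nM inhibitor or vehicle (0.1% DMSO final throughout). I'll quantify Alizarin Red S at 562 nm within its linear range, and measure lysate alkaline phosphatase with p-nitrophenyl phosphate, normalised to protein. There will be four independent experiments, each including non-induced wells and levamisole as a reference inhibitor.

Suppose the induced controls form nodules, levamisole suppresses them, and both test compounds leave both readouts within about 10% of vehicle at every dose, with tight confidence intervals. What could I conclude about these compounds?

A flat result is informative when the cultures respond and the assay can detect a change. Here, nodule formation shows that induction worked, levamisole shows that mineralisation can be suppressed, and staining within the linear range means saturation of the readout isn't hiding differences. Tight confidence intervals across four independent experiments make a sizeable missed effect unlikely.

Eight days in DMSO could conceivably shift calcium deposition or alkaline phosphatase a little. However, 0.1% is a low, usually well-tolerated concentration, and it is identical in the vehicle and inhibitor wells, so any shift is shared. To conceal a drug effect, the solvent would have to shut mineralisation down or drive it beyond the reach of inhibition. The nodules and the levamisole response argue against both, so the vehicle is a sound baseline.

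The result also makes biological sense, because cathepsin K's main role in bone is collagen degradation by osteoclasts, and matrix mineralisation isn't expected to depend on it.

You could conclude that neither compound appreciably inhibits or stimulates mineralisation or alkaline phosphatase activity in Saos-2 cells at 1–1000 nM over eight days. Report the effects relative to vehicle with their confidence intervals, which set the limit on any remaining change. In this model and dose range, both inhibitors spare these two osteoblast functions.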